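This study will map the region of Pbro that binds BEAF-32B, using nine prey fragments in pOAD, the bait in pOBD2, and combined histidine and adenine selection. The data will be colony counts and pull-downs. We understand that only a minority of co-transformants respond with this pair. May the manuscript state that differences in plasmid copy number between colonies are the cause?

It may not. The manuscript can say outright that these proteins bind outside yeast while activating the reporters in about 5–10% of colonies, and that even a fragment that pulls down strongly reaches only about 20%. Copy number is one candidate explanation, alongside uneven fusion-protein levels, weak binding and a need for an unusual conformation, and our counts and pull-downs will not decide among them.

The sampling follows from the low frequency alone, since six colonies would miss a 5% response about three times in four. As our initial approach, we will transfer 100 separate colonies per fragment, and per empty-vector control, to medium lacking tryptophan, leucine, histidine and adenine and containing X-α-Gal. Colonies that grow and turn blue will be counted and compared with controls by Fisher's exact test. Rare positives will require an independent transformation and a pull-down. Fragments without responders will be listed as "not detected", with a 95% upper limit of about 3%.

We will report the fractions without ranking affinities, and mention copy number only as a hypothesis in the discussion.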